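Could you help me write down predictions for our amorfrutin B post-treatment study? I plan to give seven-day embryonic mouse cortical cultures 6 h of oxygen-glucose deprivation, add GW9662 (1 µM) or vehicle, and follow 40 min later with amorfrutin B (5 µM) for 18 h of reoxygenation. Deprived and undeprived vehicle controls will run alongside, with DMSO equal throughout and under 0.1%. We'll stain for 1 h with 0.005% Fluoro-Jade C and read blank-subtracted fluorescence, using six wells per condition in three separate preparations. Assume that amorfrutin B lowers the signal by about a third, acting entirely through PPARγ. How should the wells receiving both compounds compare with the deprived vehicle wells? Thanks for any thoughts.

Fluoro-Jade C fluorescence rises with neuronal degeneration, so set the deprived vehicle wells at 100%. Amorfrutin B alone should then give about 67%. GW9662 binds covalently in the PPARγ ligand pocket and acts at nanomolar concentrations, so 1 µM with a 40 min head start should block the receptor before the agonist arrives.

Could GW9662 itself injure enough neurons to imitate that block? It would have to add damage equal to about a third of the deprived signal. That is unlikely at 1 µM, a routine concentration generally tolerated by cortical cultures over this period, with toxicity mainly a concern at roughly tenfold higher levels or more. DMSO is low and matched, so it won't separate the groups.

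Since you assume that all the protection runs through PPARγ, blocking the receptor should remove it. Predict that wells receiving both compounds will read about the same as deprived vehicle wells, near 100%, which is roughly 1.5 times the signal with amorfrutin B alone and well above the undeprived controls.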